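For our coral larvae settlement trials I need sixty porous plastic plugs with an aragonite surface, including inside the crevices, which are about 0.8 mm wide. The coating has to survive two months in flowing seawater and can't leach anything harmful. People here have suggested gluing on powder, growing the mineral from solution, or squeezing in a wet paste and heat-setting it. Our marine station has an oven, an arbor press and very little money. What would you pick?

I'd glue on aragonite powder with a thin coat of epoxy. It is cheap, lasts well in seawater and can be brushed into 0.8 mm crevices. Choose a low-viscosity, solvent-free product sold as aquarium safe or approved for drinking water.

- Use ABS, PVC or acrylic plugs if you can, since epoxy grips polyethylene and polypropylene poorly. Roughen, wash and dry them.
- Crush clean aragonite aquarium sand, sieve it to roughly 50 to 150 µm, then rinse and dry it.
- Weigh the resin and hardener accurately, because unreacted material is your main leaching risk. Work it in with an interdental brush and blow out the excess, doing about ten plugs per mix.
- Bury each plug in powder while tacky, tap it to fill the crevices, then shake it clear. The surface should look matt, as glossy patches mean buried mineral.
- Cure for the full stated time, then give them several hours at 45 to 50 °C if the plastic allows.
- Brush off loose grains and condition in flowing seawater for two to four weeks, which also grows the biofilm that encourages settlement.

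Make five first. After a week in flow, scrub them with a toothbrush and cut one open. A drop of dilute acid should fizz inside the crevices if mineral is exposed. Check larval survival with conditioned plugs before the main trial if you can, and include epoxy-only and natural aragonite controls.

Growing the mineral avoids glue, but it can give calcite or a weakly attached layer, so I'd only try it if resin is forbidden and someone can check the mineral for you. Pressed paste is my second choice, since softened plastic can hold the grains well but you need a mould and careful heating. If you try it, press in one brisk stroke without crushing the plug, as a slow squeeze may drain and stiffen the paste before it enters the crevices. If your plugs are polyethylene or polypropylene, you can also simply pack them in powder and heat until the surface just grips it, testing spares for distortion.

Make about seventy-five, and start six weeks before spawning.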